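When an assay recognises only some forms of a substance, the rest drop out of the count. Cell biologists meet this with heparan sulfate, a surface sugar whose 3-O-sulfate groups are often detected by antithrombin binding. Antithrombin needs particular motifs, so a mutant cell can stop binding it while retaining most of those groups in other arrangements.

Pathologists meet it when staining brain tissue for mercury, silver or bismuth. A section may stay clear although mass spectrometry, which registers the element in any compound, finds metal in the next slice. The stain probably reveals only certain inorganic deposits.

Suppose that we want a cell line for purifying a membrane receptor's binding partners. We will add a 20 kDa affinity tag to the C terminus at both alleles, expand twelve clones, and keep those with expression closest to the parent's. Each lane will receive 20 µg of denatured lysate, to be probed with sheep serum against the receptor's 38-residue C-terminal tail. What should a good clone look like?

The ranking assumes that original and modified molecules give equal signals, although the modification adjoins the recognition site. If it disturbs that site, abundance will be underestimated. The serum corresponds to antithrombin or the stain, and the tagged receptor to the material they overlook. A good clone might show the expected shifted band, but it might show nothing and be thrown away.

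Keeping every residue of a short tail does not guarantee that a polyclonal will bind it once tagged, even in SDS. Binding can disappear altogether, probably because it depends on the free carboxyl group. How commonly this occurs is unknown, so test before discarding clones.

1. Run parent and clones on replicate blots.
2. Probe one with the serum and one with an antibody against a region far from the tag.
3. Look for a band about 20 kDa above the native receptor, and rank expression with the distant antibody, using normalised signals in the linear range.
4. If the serum misses that band, use it only to look for remaining untagged receptor.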